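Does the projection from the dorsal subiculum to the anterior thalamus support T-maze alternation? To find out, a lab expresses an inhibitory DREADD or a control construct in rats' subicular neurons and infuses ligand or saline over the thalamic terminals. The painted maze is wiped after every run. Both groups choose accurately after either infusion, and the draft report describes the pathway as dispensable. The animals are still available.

**Is "dispensable" justified?**

It is premature. On a stationary maze, room landmarks, heading and the arms themselves all point to the right answer. A rat with a partly suppressed pathway can use whichever source it still handles well. Wiping tackles smell alone, so paint marks and floor joints remain informative.

**Which test would be more revealing?**

Make the physical arms useless as guides by turning the apparatus between the two runs. Use four matching arms, closing the one opposite the start, so that the rat always departs from the same place in the room. Mix quarter and half turns, clockwise and counterclockwise, because constant half turns would teach it to re-enter the same physical arm. Reward the side of the room it has not just visited. Give four or more practice sessions without drug, then test both groups on both tasks under ligand and saline, counterbalanced, with equal delays near 10 seconds.

**What would a deficit then mean?**

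It would implicate the pathway in alternation when intramaze cues are unreliable. It would not prove a landmark deficit, since directional cues remain and rotation may simply be harder.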